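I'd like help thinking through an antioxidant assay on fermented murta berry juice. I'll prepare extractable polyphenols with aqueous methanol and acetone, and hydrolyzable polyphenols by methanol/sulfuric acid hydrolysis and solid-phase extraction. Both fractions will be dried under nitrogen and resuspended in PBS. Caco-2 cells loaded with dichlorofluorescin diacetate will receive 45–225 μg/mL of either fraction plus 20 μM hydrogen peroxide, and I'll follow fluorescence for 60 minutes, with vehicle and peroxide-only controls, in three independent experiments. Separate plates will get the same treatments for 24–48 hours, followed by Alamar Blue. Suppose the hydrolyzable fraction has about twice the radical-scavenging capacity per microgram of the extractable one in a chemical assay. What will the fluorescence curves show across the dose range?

I start with what drives the signal: peroxide enters the cells and, with iron or heme catalysts, oxidizes the trapped probe. Berry phenolics can scavenge the radicals involved and chelate iron, and 45–225 μg/mL is a substantial supply against a mild 20 μM challenge.

Could toxicity fake that protection? The extracts would need to make many cells leak or detach within an hour. That seems unlikely for fairly robust Caco-2 cells at these doses, especially as solid-phase extraction, drying and PBS should remove or buffer the acid and solvents. The probe is already loaded, too, so slower metabolism would have limited effect. Alamar Blue provides a much longer exposure check, and even a decline at 48 hours wouldn't establish damage at 60 minutes.

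I also wonder about polyphenols generating peroxide as they autoxidize. That happens in culture medium, but to reverse the curves it would have to outweigh their suppression of probe oxidation. Over one hour, I think it would more likely just flatten the response at the top doses.

So I expect fluorescence to climb fastest with peroxide alone and slowly with vehicle, while both fractions reduce the rise from the low end of the range. Suppression should increase with dose and then level off, possibly at or below the vehicle curve because basal oxidation is also inhibited. The hydrolyzable fraction will probably suppress somewhat more per microgram, most visibly at low doses, but I wouldn't expect a clean twofold gap, since uptake and saturation also shape the cellular response.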